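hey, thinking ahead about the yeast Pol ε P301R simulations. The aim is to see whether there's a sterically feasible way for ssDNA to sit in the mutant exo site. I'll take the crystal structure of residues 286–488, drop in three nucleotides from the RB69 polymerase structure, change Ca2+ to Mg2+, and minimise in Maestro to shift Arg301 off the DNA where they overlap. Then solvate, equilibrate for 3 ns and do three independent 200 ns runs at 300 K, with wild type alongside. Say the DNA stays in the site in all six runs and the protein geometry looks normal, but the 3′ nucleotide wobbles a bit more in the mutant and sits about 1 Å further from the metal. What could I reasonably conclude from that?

The aim is to establish whether a feasible arrangement exists, which requires much less than showing that it is favourable. Moving Arg301 aside during minimisation builds the accommodation into the starting model, but that is legitimate for this question. It would mislead if the fit depended on severe strain. Such strain should show up as distorted geometry or rapid displacement of the DNA in unrestrained runs, and neither appears here.

Retention alone is weaker evidence. Magnesium exchanges ligands on roughly microsecond or longer timescales, and simple force fields can hold phosphate very tightly, so even poorly bound DNA could remain for 200 ns. That prevents conclusions about affinity, but does not undermine a clash-free pose. Likewise, the isolated domain and three-nucleotide substrate omit the route from the polymerase site, which matters for access but much less for local fit.

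The reasonable conclusion is that, in this model, the P301R exonuclease site can sterically accommodate a short ssDNA end, provided Arg301 moves from its crystallographic position. The extra motion and roughly 1 Å displacement suggest less precise positioning of the 3′ nucleotide. That could impair hydrolysis, particularly if the scissile phosphate loses direct metal coordination, so the atoms defining the distance should be reported alongside the Arg301 conformation. Impaired catalysis remains a hypothesis, and the runs do not establish the energetic cost of moving the arginine or how readily DNA enters the site in the full enzyme.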